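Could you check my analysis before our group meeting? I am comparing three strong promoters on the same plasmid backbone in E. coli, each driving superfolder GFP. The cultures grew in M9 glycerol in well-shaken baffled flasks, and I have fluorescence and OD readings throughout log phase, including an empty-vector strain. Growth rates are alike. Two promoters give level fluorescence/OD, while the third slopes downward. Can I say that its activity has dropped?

The natural first move is to compare background-corrected fluorescence/OD, and here that is right. A downward slope would be suspect with strongly expressed EcFbFP or PpFbFP in minimal medium, since those proteins can be degraded and may run short of flavin. Your superfolder GFP is stable, makes its own chromophore, and has the oxygen it needs.

Subtract the empty-vector ratio, keep the interval where ln(OD) is straight, and plot your replicates. If the third construct still declines, report that its expression has dropped and growth is diluting the GFP made earlier.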